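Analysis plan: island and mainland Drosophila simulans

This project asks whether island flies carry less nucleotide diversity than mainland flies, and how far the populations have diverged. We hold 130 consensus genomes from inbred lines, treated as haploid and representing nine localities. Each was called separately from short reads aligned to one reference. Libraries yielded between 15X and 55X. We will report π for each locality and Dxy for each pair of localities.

The central decision is which genomes to admit. Lower depth pulls a consensus toward the reference and could imitate an island bottleneck. We will not require sites to be called in most lines, because variable positions fail preferentially. That rule can weaken the depth trend by removing much of the diversity we want to measure.

1. Within each line, we will exclude reads with mapping quality below 20 and mask calls with consensus quality below 30, heterozygous calls, positions within 5 bp of indels and long tracts shared with relatives.

2. Each pair's distance will be its differences divided by its jointly called sites, including invariant ones.

3. We will plot depth against distance to the reference and mean distance to a fixed panel. The panel will be about equally related to all localities, so that ancestry cannot masquerade as depth.

4. The depth at which these curves flatten will be our admission threshold. Evidence across species is limited, so we will not borrow a number.

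5. Using admitted lines, we will average distances within localities for π and between localities for Dxy, separately for each chromosome arm.

6. A locality with fewer than two admitted lines will receive only a ratio: its π divided by that of similar-depth lines from our best-sampled locality, over the same regions.

7. We will replot distance against depth. If the residual effect rivals the island–mainland contrast, we will multiply distances by f(standard depth)/f(observed depth), where f is the fitted curve.

8. Any proposed completeness filter will be tightened gradually while we track polymorphic sites, π and reference distance. Declining per-site values will count against it, however flat the depth trend becomes.

9. We will repeat the estimates without admixed tracts and any inverted chromosomes.

Conclusions will emphasize relative diversity, since even deep genomes may underestimate absolute values.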